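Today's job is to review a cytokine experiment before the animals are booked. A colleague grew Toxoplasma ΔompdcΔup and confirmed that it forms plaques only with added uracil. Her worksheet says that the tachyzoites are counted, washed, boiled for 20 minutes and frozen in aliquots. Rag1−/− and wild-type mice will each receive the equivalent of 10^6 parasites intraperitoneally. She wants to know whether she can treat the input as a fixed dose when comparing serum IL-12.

This pairing of strain and host makes me pause. Living ΔompdcΔup can divide on very little uracil, and mice without mature lymphocytes may fail to contain it even though it remains auxotrophic. For a live inoculum, I would want its uracil response measured against a strain those mice tolerate.

Her parasites are boiled for 20 minutes, however. Tachyzoites do not survive that, and no amount of nutrient will restart a dead cell. A uracil titration would have no bearing on this experiment, so the dose is simply what goes into the syringe.

I will review it as I would any antigen injection. She should express the dose as parasite equivalents from the count before heating, use one batch for both genotypes, and resuspend each aliquot thoroughly. Each genotype needs a vehicle group, with matched ages and bleeding times. She can then compare IL-12 using genotype, treatment and their interaction, under the usual welfare monitoring. I will tell her that the fixed-dose assumption is sound and she can book the mice.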